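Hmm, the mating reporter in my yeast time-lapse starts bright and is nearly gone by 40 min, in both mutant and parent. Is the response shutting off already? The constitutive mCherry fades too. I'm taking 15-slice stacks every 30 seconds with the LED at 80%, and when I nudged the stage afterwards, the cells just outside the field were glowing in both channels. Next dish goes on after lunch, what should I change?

That's photobleaching, since the constitutive mCherry fades too and cells outside the field are still bright. This run can't tell you whether the response shuts off.

After lunch, try the LED at 10 to 20%, with three to five slices about 1 µm apart every five minutes, which is plenty for a transcriptional reporter. One plane will do for whole-cell intensity. Keep exposures around 100 to 200 ms, bin 2×2 if it's dim, focus in brightfield, and check that the LED switches off between frames.

Image a second, distant field only at the start and end. If both fields finish with similar brightness and shmooing, the dose is fine. Otherwise, drop to one plane every ten minutes. Don't rely on dividing by mCherry to correct bleaching, because fluorophores fade at different rates.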